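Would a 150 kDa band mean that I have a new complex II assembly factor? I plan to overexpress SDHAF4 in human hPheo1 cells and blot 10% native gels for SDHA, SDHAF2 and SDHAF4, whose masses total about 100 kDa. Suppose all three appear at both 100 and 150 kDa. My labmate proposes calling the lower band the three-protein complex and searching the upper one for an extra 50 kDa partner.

That reading risks misnaming the lower band and inventing a partner for the upper one. Purified human SDHA–SDHAF2–SDHAF4 already runs near 150 kDa on 10% native gels with nothing else attached, and so does SDHA–SDHAF4. The 100 kDa region holds SDHA–SDHAF2, free SDHA and an oligomer of SDHAF4. Overexpressed SDHAF4 also forms a ladder in hPheo1 cells.

Migration isn't consistent from lab to lab, so map it on your gel. Alongside cold extract, load verified purified complexes, each partner alone and a range of SDHAF4 dilutions, then blot full lanes for every component. Start by trying to match your bands to those lanes. If you later suspect a membrane partner, spike its standard into extract before excluding it.

Should an SDHAF4 rung sit at 100 kDa, repeat in SDHA knockout cells expressing a similar amount of SDHAF4. Persistent signal there is probably unrelated to an SDHA complex.

Test the associations by co-immunoprecipitation too. If the known complexes account for both migration and binding, assign the bands to them and shelve the search.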